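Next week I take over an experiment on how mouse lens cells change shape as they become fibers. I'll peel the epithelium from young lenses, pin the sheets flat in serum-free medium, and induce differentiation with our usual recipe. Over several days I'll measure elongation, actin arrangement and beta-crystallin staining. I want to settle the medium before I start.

Intact young mouse lenses lose their hexagonal fiber bases and gain protrusions during a serum-free day, and just 1 ng/mL FGF2 keeps their youngest fibers near normal. Higher doses pack the tips more tightly, so whole-lens shape work starts low.

My cultures, though, are peeled epithelial sheets that I need to turn into fibers. That takes a high dose, and dropping to 1 ng/mL would undercut the differentiation I am there to measure. I'll keep the usual explant recipe, at roughly 100 ng/mL FGF2, with uninduced sheets for comparison.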